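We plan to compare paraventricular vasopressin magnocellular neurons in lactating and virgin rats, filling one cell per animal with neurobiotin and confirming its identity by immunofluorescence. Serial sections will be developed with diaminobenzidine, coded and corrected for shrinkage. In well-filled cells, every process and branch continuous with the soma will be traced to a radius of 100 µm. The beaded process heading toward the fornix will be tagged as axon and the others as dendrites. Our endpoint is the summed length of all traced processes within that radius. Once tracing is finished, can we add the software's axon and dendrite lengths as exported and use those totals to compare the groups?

The endpoint is the total length of all processes within 100 µm, so the first issue is whether tagging can alter that total. In magnocellular neurons, dendrites can be beaded and the axon often arises from a proximal dendrite, which makes identification by appearance and direction imperfect. However, every process is traced regardless of its tag. If 80 µm of dendrite is mislabeled as axon, the axon total gains 80 µm, the dendrite total loses 80 µm, and the sum is unchanged.

An axon emerging from a dendrite might seem to invite double counting of the shared stem. In an ordinary reconstruction, though, each segment is traced once and carries one type, so the stem counts as dendrite and the axon begins at the branch point. The two categories cover everything traced without overlap, and the same radius applies to both.

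The remaining concerns involve the lengths themselves. Incomplete filling could hide branches, but restricting analysis to well-filled cells and to processes near the soma limits that loss. Serial sections allow processes to be followed beyond the section containing the cell body, shrinkage is corrected, and coding guards against tracing the groups differently. Somatic enlargement during lactation could take up slightly more of a sphere centered on the cell, but a change in radius of a micrometer or two removes only that much from each of a few primary processes. With one cell per animal, each total is also an independent observation.

Misidentifying the axon poses no risk to this endpoint. The exported axon and dendrite lengths can be added and the totals compared between groups as planned.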